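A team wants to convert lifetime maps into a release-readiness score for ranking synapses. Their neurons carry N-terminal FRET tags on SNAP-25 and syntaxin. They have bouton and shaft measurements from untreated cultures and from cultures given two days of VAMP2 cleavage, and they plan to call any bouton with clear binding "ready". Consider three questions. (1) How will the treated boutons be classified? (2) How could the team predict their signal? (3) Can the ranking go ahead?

The cleaved protein, VAMP2, carries neither tag, so the labelled pair can still associate.

1. Many will be called ready despite being unable to release. Post-fusion cis complexes clear, but roughly 12% binding remains in boutons, probably as binary complexes promoted by active zones.
2. They should subtract adjacent shaft binding from untreated bouton binding at matched acceptor levels. Silenced boutons should lie near that difference, which they can check against their treated cultures.
3. It cannot rest on FRET alone, because proximity does not establish fusion competence. They need an independent measurement of release.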